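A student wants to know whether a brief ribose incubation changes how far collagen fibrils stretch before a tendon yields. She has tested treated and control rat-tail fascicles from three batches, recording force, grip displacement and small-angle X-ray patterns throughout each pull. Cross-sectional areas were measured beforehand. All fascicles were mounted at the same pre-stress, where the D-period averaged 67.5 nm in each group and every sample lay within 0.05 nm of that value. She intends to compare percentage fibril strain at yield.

A diffraction pattern measures an absolute period, and strain appears only once a reference is chosen. A meridional peak of order n at scattering vector q gives D = 2πn/q. With D₀ as the period at pre-stress, strain is ε = (D − D₀)/D₀.

Extension to yield is D_yield − D₀. Subtracting the control value from the treated value gives

Δextension = ΔD_yield − ΔD₀.

Extra extension can thus come from finishing longer or starting shorter. This matters when treatment moves the baseline. Strong methylglyoxal treatment can lower D₀ by 1–2 nm, against a native extension to yield of a little over 2 nm, and the comparison must then rest on absolute D and stiffness in MPa/nm.

Here both groups start at 67.5 nm, with scatter that is tiny beside the expected extension. The ΔD₀ term drops out, leaving Δε ≈ ΔD_yield/D₀. Strain and absolute period give the same answer, so the student's plan is sound, and she can proceed as usual.

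1. Convert every frame to strain using that fascicle's own D₀.

2. Locate yield on each tissue stress–strain curve with a 0.2% strain offset, and read the fibril strain there.

3. Inspect the peak in that frame. If it has split, fit two Gaussians, since one period cannot describe both loaded and relaxing fibrils.

4. If a modulus is wanted, divide tissue stress by the fibril area fraction, about 0.74 in this tissue, assuming the matrix bears negligible load. Take the maximum slope of smoothed fibril stress against fibril strain.

5. Compare the groups with batch as a factor, and report the difference in yield strain with its confidence interval.

If the ribose group shows a reliably larger yield strain, she can conclude that its fibrils both extend more and reach a longer period.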